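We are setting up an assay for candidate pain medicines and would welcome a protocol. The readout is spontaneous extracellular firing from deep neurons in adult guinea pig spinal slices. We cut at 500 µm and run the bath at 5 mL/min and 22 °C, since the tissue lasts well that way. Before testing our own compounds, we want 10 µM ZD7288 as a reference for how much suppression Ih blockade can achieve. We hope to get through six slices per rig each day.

Half-millimetre adult slices at 22 °C will limit your throughput. In such tissue your reference drug may need 70–90 minutes to remove nearly all Ih, even with brisk perfusion. A routine short application would understate the reference effect and could flatter any faster-acting candidate. Plan on about three slices a day.

First, establish the exposure by patching a few neurons as deep as your recorded units, with the same bath temperature and flow. In voltage clamp, repeatedly step from around −60 to −130 mV for 1.5 seconds, taking Ih as steady-state minus instantaneous current. Graph 1 − I(t)/I(baseline) after adding the drug, and choose a time when block is nearly total and no longer growing. Do not substitute a stable spike rate, which can coexist with partial block. This check is worth doing because the timing I quoted is weakly documented and may not transfer to guinea pigs.

Until you have that curve, run the assay as follows.

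1. Collect baseline activity until minute 10.
2. Perfuse 5 µM NBQX with 20 µM picrotoxin from then onward, and take control firing at minutes 35–40. Omit these only if you want the whole-network response.
3. Include 10 µM ZD7288 from minute 40 to minute 130.
4. Read the response at minutes 125–130, treating a rate at or below one fifth of control as inhibition.

Report regular units separately, meaning those whose interval standard deviation divided by the mean is under 0.5, measured between burst onsets where relevant. Interleave full-length vehicle runs and monitor spike shapes, so that neither fading tissue nor lost units count as responses.

Off-target effects on other channels and transmitter release are possible over this period, so some suppression may not come from Ih. Finally, work out each candidate's exposure separately, since some drugs act fully within half an hour, and recalibrate if you warm or thin the slices to save time.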